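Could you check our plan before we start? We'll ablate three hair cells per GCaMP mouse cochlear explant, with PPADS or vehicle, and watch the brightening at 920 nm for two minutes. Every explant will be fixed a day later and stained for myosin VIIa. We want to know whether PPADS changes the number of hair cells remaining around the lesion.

Your movies will mix reporter light with the tissue's own, and a treatment can change either. Cytometrists meet this when a fluorescent drug makes reporter-negative cells look positive. Injured cochlea can brighten for about a minute without indicator, and PPADS dampens that too, so a claim about calcium would require identically ablated indicator-negative tissue.

That error needs the live brightness to enter the result, however. Yours is a count of stained cells the next day, and because you fix every explant, brightness doesn't select the samples either. The extra glow may well occur, but it cannot change your answer.

Go ahead as planned. Keep lesions consistent, count blind within a fixed distance of each, and report the effect of PPADS on hair cell survival.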